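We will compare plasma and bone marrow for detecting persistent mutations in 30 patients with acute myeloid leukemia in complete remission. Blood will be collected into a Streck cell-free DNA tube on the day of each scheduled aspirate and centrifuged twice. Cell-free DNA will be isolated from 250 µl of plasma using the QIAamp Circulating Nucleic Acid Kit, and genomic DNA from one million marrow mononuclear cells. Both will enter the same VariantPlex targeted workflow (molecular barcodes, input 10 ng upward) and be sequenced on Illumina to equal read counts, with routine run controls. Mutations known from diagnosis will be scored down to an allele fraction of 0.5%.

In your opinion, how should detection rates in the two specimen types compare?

I start with what this workflow assumes. VariantPlex was built around genomic DNA from cells and tissue, where 10 ng, about 3,000 haploid genomes, is easy to obtain. A million marrow cells contain roughly 6 µg. Remission plasma carries roughly 5 to 20 ng/ml, so although a whole tube could supply enough, 250 µl gives only about 1 to 5 ng, below the stated minimum.

Is that shortfall large enough to matter? A 2.5 ng yield is about 750 copies of each locus, or four mutant molecules at 0.5%. If roughly a quarter survive into the library, I expect one, and often none, whereas a call needs several. Marrow at 100 ng supplies about 150 mutant copies before losses. Equal read counts just resequence the same few plasma molecules, and run controls with adequate input will still pass.

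The method also benefits from long templates. Cell-free fragments of about 165 bases less often contain both the primer site and the mutation. Anchored PCR tolerates this fairly well, so I regard it as a smaller, additional loss.

I expect plasma to detect clearly fewer persistent mutations than marrow, especially near 0.5% to 2%, while abundant clones should appear in both. That gap would largely reflect the aliquot size and would not establish that plasma is an inferior specimen. I would extract all 4 to 5 ml of plasma, preferably from each of two tubes, aim for at least 30 ng, and compare specimens at matched unique molecular depth.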